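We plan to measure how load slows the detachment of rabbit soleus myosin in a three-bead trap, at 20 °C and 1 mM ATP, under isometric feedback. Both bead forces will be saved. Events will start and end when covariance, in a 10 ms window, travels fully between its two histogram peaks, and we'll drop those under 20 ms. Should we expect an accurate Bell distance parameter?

Your clock stops whenever an indirect sign of binding disappears. If such a sign can lapse while the state itself continues, one long episode is recorded as several short ones, and the measured rate of ending is roughly the true rate plus the rate of lapses.

Covariance is your indirect sign. With cardiac myosin under feedback, it can rise for a few milliseconds while the head stays bound, possibly because a conformational change moves both beads together. Demanding a full return to the unbound peak doesn't exclude these rises. For your preparation this is only a suspicion, but if they occur, expect rates that are too high. A similar addition at every load matters most where detachment is slowest, so the curve would flatten and your distance parameter would be too small.

To find out, look at the motor bead, whose trap is steered, during each brief gap. Before filtering or measuring anything, join neighbouring events wherever the gap is under 20 ms, twice your window, and the force on that bead fails to return to baseline. Take the baseline and its noise from long unbound stretches nearby. Insist on both conditions, since duration alone would also join real rapid rebindings. Then apply your 20 ms cutoff, allow for it in the fit, and compare the distance parameter with and without merging.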